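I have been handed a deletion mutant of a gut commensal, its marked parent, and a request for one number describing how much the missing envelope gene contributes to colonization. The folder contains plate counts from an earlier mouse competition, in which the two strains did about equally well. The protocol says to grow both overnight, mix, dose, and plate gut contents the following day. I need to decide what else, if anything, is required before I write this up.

Counts like these arise when cells leave a flask, endure the trip through the gut, and multiply wherever they settle. They therefore reflect the cells' starting condition as well as their genes. These cells started in stationary phase, when some envelope mutants look normal. If they meet bile in that state and divide only in sheltered sites, a defect of well over tenfold could barely register. What I chiefly lack is a competition begun with growing cells.

I will start by imaging both strains in exponential and stationary phase in the inoculum medium, scoring length, width, and branching. Expression data will not do, since expression can hold steady while shape changes.

Then I will run two arms, one with both strains exponential and one with both stationary. Each strain's growth curve will set its harvest time, and I will inspect the actual doses under the microscope.

I must keep viable dose and handling the same across arms. Misshapen cells can give different colony counts per unit of optical density, so I will calibrate on plates.

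For each animal, CI = (mutant/parent recovered)/(mutant/parent plated from its inoculum). I will compare log(CI) directly between arms and express the phase effect as the ratio of geometric means.

To interpret any gap, I will compete the same inocula in broth for general costs and measure survival after a short bile exposure in each phase.

My report will give two numbers, each labeled by phase. If they differ, the defect depends on inoculum growth phase. If both sit near one, the gene contributes little in this model at this time. For now, I can only report the stationary result and say that exponential cells are untested.

I should not presume the outcome. The evidence for masking is thin, and early killing remains a proposed explanation.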